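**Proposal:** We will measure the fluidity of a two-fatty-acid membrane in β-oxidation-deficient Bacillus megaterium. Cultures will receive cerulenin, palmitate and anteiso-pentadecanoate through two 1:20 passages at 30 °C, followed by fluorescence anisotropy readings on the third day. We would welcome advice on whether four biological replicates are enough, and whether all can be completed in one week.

**Review:** The timetable treats a number of transfers as proof of composition. That holds only if production of the old material stops at once and entirely. In B. subtilis in heavy-water medium, clearance and adaptation need five to eight passages, against two on paper, perhaps because synthesis persists for a while. I suspect a similar lag here, though its length could differ. All four replicates might then agree closely on the fluidity of a partly native membrane, which you would attribute to the two supplied chains.

Please run a pilot before fixing either number. Allow for eight passages, and follow the native chains that you haven't supplied by GC/MS at each one. Alongside, carry a cerulenin culture without fatty acids, which should fail to grow. Build the calendar around the passage at which native chains drop below your tolerance, and estimate replicate numbers from cultures that have reached it.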